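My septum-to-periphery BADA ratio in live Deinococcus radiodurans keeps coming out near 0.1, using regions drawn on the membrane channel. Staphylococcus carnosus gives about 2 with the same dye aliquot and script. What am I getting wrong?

Probably nothing. In live D. radiodurans, BADA labels the peripheral wall and leaves septa essentially dark even though they grow, so 0.1 is plausible. S. carnosus largely clears the dye and script. Keep locating septa with the membrane channel.

The cause is unknown, though the bulky dye may reach septa poorly. The pattern could vary with labelling conditions, so if the exact ratio matters, check whether:

1. BADA is sticking in the Deinococcus outer envelope. S. carnosus has no outer membrane. Wash more thoroughly.
2. Septa keep growing after washout, adding unlabelled wall. Wash cold and image immediately.
3. The regions miss the septal wall, or membrane dye bleeds through. Check overlays and a sample without BADA.

To separate these, pulse exponential cells, fix half immediately in cold 70% ethanol, and compare BADA line profiles with the live half (ethanol spoils membrane staining). A dimmer periphery suggests stuck dye, while restored septal signal suggests growth after washout. If you need septal labelling, test the smaller HADA against your membrane stain, scoring growing and completed septa separately.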